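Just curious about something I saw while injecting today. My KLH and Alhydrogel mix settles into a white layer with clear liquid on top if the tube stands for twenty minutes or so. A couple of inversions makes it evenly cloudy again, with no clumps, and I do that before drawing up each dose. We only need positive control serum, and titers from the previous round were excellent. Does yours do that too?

Yes, that's normal for Alhydrogel. It is a suspension of aluminum hydroxide particles, which settle on standing and carry the adsorbed KLH down with them, leaving clear buffer on top. Since yours resuspends evenly and the last titers were excellent, there's nothing to change.

Keep inverting before each dose, and inject soon after drawing up, because it settles in the syringe too. If a loaded syringe sits for a few minutes, just roll it between your fingers. Store the stock as the label directs and never freeze it or the mix, since freezing causes permanent clumping and reduces potency.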